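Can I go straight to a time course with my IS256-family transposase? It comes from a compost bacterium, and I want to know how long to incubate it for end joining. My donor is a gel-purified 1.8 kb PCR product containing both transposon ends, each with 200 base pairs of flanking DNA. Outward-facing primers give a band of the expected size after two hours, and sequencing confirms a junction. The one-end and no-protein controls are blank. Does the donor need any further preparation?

Run the time course with the donor you have. Extra preparation matters when the donor is a supercoiled plasmid, because an enzyme of this kind may fail to join ends detectably on it, even while favoring supercoiled targets for integration. Such a plasmid should be cut in the backbone before protein is added. Your PCR product is already linear, with both ends and their flanks intact, so that concern does not arise. Stop aliquots at several times, amplify them identically, keep your controls, and choose an incubation that reliably gives the band.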